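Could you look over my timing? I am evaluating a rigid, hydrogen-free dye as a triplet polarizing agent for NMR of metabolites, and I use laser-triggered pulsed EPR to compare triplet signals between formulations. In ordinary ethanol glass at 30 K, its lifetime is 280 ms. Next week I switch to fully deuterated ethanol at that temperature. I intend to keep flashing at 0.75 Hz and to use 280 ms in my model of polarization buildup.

I would spend the first session measuring that lifetime again. Your dye decays at only 3.6 s⁻¹, and some of that may be due to the ethanol. Having no hydrogens on the dye does not rule this out. If the heavier solvent removes about 1 s⁻¹, both your timing and your model will be off.

Pencil in 1.3 to 1.4 times the old value, or up to about 390 ms. Support for this range is slim and may not extend to your dye or to ethanol. Keeping leftover triplets below 1% requires a gap of at least 4.6τ, or 1.8 s, which your present setting does not provide.

Start at 0.3 Hz and step the flash-to-echo delay out to 2.5 s. Give the early polarization decay its own fit component, and read the lifetime from the late absorptive signal, as long as spin–lattice relaxation is much quicker. Recompute the gap, then double it to verify that the per-shot amplitude and lifetime hold steady.

Put that measured value in your model, labeled with its solvent. Before crediting deuterium for any difference, compare tubes degassed and frozen alike.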